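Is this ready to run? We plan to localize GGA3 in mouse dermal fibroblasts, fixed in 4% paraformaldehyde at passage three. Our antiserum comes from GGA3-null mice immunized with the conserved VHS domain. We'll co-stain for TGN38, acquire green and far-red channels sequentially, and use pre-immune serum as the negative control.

Bleed-through is the usual worry, but sequential imaging of such distant channels takes care of it. What concerns me is that you're identifying one family member by a part that its relatives share. A probe that binds relatives even weakly can report mostly on them wherever its own target is scarce.

Mouse dermal fibroblasts have little or no detectable GGA3 and plenty of GGA1, which also works at the trans-Golgi network. You may well photograph GGA1 and call it GGA3. Pre-immune serum won't warn you, since cross-reactive antibodies also arise through immunization.

The host's tolerance doesn't establish specificity: serum from GGA3-null mice can recognize GGA1 on blots, though how strongly it does so in fixed cells is unknown. First blot 25 µg of fibroblast lysate beside mouse brain, probing for all three GGAs, with about 2–8 ng of purified standards. If GGA3 is undetectable, move to cells that express it, such as human fibroblasts. Then stain normal, GGA3-depleted and GGA1-depleted cells identically, and credit GGA3 only with signal that disappears when it does.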